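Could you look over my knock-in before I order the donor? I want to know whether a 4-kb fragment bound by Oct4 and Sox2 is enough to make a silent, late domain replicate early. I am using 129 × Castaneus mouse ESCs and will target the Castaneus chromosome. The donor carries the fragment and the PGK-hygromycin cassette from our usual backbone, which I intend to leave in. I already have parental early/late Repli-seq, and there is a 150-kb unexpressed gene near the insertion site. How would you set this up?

First sequence that PGK promoter, and if it is the mouse version, replace it with human PGK. Matching the promoter to the host seems natural, but mouse PGK on a short marker can by itself pull a late domain earlier in mouse ESCs. That is exactly the outcome you hope to attribute to your fragment. Human PGK gives hygromycin resistance and seldom alters timing. Avoid CAG, which can cause a larger shift.

Next, face the cassette away from that 150-kb gene, and keep its transcript to a couple of kilobases with a polyA signal. Human PGK loses its advantage when it drives a long gene, probably because extended elongation promotes earlier replication.

Then proceed in this order.

1. Make two heterozygous lines at the same Castaneus position, one with fragment plus cassette and one with only the cassette.

2. Run Repli-seq on both and on the parent, with biological replicates. Separate the reads by allele and obtain T = log2(early/late) for every 50-kb bin.

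3. Calculate advance = (T of Castaneus − T of 129) in edited cells − (T of Castaneus − T of 129) in parental cells. The two chromosomes may already differ, hence the second term. Evaluate single bins as well as the average over the domain.

4. Make sure the cassette alone moves timing no more than your replicates vary. Please don't skip this, as direct evidence on these promoters is limited to one locus. If your domain is very late, confirm a flat result with multi-fraction Repli-seq.

5. Look for transcription beyond the polyA signal in both lines using allele-resolved nascent RNA sequencing.

Should the control shift, cut out or rebuild the cassette. Should your fragment boost transcription, delete the cassette and repeat the measurement before claiming that it acts independently. Adding flanking loxP sites now will make either job easier.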